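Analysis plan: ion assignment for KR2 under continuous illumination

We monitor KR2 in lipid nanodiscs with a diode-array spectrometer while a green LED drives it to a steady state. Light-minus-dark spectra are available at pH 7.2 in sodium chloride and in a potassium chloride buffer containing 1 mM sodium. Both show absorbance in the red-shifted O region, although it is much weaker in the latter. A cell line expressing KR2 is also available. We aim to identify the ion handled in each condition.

The primary comparison requires a third buffer. KR2 transports potassium weakly, so the existing pair cannot separate its contribution from that of residual sodium. Steady illumination drives the same photocycle as a flash and carries the same ambiguity.

1. We will prepare 110 mM NaCl, 1 mM NaCl with 109 mM KCl, and 1 mM NaCl with 109 mM N-methyl-D-glucamine (NMG) chloride. NMG is not transported. Ionic strength, pH, protein concentration and illumination will be equal.

2. The primary outcome will be O absorbance in potassium minus O absorbance in NMG. An excess beyond replicate scatter will be assigned to potassium, provided that it grows as potassium replaces NMG at constant sodium.

3. Transport will be established by whole-cell voltage clamp. We will vary the pipette solution because the pump takes up ions from the cytoplasm. If currents are too small, we will add trafficking signals to both termini.

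4. Light-off decays will be fitted with two exponentials, whose amplitudes and time constants give τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Below saturation, adding a substrate should increase stationary current and reduce τ.

5. Proton involvement will be assessed at low sodium across intracellular pH 6 to 9, alongside a known proton pump. A constant stationary current will count against it, without excluding very high affinity transport. Current lost in an acidic bath without slowing will be flagged as possible inactivation.

6. Spectra will be compared with flash-induced currents at the same sodium and pH, with each decay component weighted by its charge, Aτ. O amplitude can shift without a shift in transport, so absent O will never be scored as proton pumping.

Published findings are mixed, and behaviour in detergent or cells may not carry over to nanodiscs. We will therefore verify the primary outcome in a fresh preparation, and repeat the NMG baseline for any alkaline condition, where residual sodium may contribute.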